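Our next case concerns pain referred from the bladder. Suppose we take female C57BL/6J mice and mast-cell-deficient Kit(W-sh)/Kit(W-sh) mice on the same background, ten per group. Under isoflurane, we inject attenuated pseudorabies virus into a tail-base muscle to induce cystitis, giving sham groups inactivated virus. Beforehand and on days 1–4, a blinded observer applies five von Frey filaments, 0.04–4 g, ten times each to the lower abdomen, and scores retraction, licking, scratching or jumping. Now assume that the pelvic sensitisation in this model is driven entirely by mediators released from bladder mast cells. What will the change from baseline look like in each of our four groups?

Let's follow the signal. Live virus travels from the tail muscle along nerves into the central nervous system, where it drives neurogenic inflammation of the bladder. Inactivated virus cannot replicate, so both shams stop at the injection. In infected wild types, bladder mast cells release mediators, these sensitise afferents, and spinal convergence makes the lower abdomen tender. In the mutants, the neural infection should proceed, but the mast cells needed for the next step are missing.

Could we instead be losing the signal at the last step, because the mutants cannot express visceral pain? That would require a substantial sensory or motor defect, whereas these mice retain functioning nociceptive pathways and withdrawal responses. Our baselines check touch responses, and comparing changes allows for modest strain differences. A directly acting stimulus such as intravesical capsaicin could confirm visceral competence, and mast-cell reconstitution would strengthen the attribution, but neither alters our prediction.

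We therefore expect infected wild types to respond progressively more often, including to lighter filaments, with a clear rise by about days 2–4. Infected mutants should stay near baseline, as should both wild-type and mutant shams, apart from small shifts from handling and repeated testing.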